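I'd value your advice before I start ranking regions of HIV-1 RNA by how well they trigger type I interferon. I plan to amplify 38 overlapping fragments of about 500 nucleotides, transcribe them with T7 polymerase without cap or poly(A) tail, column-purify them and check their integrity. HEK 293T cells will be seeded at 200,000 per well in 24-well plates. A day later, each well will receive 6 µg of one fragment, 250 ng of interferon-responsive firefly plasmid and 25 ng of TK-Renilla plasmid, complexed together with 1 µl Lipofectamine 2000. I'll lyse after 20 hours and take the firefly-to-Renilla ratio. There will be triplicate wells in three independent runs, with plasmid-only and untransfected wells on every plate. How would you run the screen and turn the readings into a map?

I'd change the transfection mix before screening, because as written it is unlikely to give a trustworthy ranking. You have about 6.3 µg of nucleic acid for 1 µl of Lipofectamine, and the usual ratio is roughly 2–3 µl per µg, so you're more than tenfold short of lipid. That leaves negatively charged complexes that enter poorly, with the reporters making up only about 4% of the cargo. Would Renilla correct for that? Not if it falls towards background. And the plasmid-only wells will transfect well, so they won't be a comparable baseline.

Adding enough lipid would probably be toxic, so I'd transfect the reporters first, then deliver RNA separately, piloting roughly 10–250 ng per well. I'd include poly(I:C) and a length-matched non-HIV T7 transcript, since triphosphate ends and double-stranded by-products can activate RIG-I regardless of sequence.

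Then I'd screen at one nonsaturating dose, calculate fold induction over mock-treated reporter wells, and plot the three run means against genome position, trusting most the peaks shared by overlapping fragments.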